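Can a reagent be plentiful and still miss its target? Coarse cellulose powder can survive the usual hour in concentrated acid, probably because its packed interior is slow to wet. Its glucose content is then underestimated unless it is milled and soaked for longer.

Gently harvested plant hairs likewise look poor in pectin after brief staining, whereas roughly handled ones colour quickly, probably because injury admits the dye. In each case, access seems to set the result.

Exercise.

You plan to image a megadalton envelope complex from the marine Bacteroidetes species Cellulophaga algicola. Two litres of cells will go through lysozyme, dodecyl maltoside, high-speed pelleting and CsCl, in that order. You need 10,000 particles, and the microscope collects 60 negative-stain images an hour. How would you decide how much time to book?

Solution. The booking depends on purity, and purity depends on an enzyme entering unopened material, where digestion tends to stop short. Lysozyme faces the envelope as acid faces the powder and dye the hair. Here the remnants probably gather OmpA-like proteins into particles that outnumber the target, so a booking based on total particles would be too short.

Change the order rather than just waiting longer. Lyse with detergent, clarify and pellet. Digest the resuspended pellet for 15 minutes at 37 °C with 0.5 mg/mL lysozyme and 5 mM EDTA, then pellet again before CsCl. Compare both orders on a split pilot, and count true targets per image in the cleaner sample. Ten per image would mean about 17 hours.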